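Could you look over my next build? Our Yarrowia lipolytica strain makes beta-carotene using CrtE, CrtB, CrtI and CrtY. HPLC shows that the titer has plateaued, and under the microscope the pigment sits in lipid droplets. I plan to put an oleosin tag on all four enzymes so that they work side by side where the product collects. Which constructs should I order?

Order single fusions first. Anchored proteins appear to compete for limited droplet surface, so four together could yield much less than the best one alone. Begin with CrtY, whose substrate, lycopene, strongly prefers oil, and leave the rest untagged. Build it facing the cytosol and facing inward, since orientation can change titer substantially. Then try other enzymes singly, keeping those with water-soluble substrates facing the cytosol. Combine only fusions that helped. Results differ between labs, and co-anchoring sometimes costs nothing, so check each combination by HPLC against your best single fusion as well as the parent.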